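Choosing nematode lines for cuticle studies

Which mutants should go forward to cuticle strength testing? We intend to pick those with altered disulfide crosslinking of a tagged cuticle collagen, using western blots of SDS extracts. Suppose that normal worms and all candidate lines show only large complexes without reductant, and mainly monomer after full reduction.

Ranking lines by non-reduced lanes is customary, but uniformly oligomeric lanes can conceal differences. Check whether that applies to this collagen before discarding any line.

1. Equalize collagen levels and loading, so that amounts don't bias the ranking.
2. Try 4% final β-mercaptoethanol on every extract, at one time and temperature, to seek partial reduction.
3. Adjust the shared dose until monomer and oligomer coexist, giving differences room to show. Use less if oligomers vanish and more if monomer is absent.
4. Advance lines whose surviving oligomer share consistently differs from normal across independent extracts.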